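Anyone mapping cones in a fish retina would assume that crisp labelling means a complete count. However, the harsh processing used to label their RNA probably tears away patches of cells, so densities read low although the survivors look perfect.

Likewise, washing acid-cured polyvinyl alcohol fibers in water removes blended cell-adhesion peptides while leaving the fibers intact. Soaking first in strong alkali retains them, for unknown reasons. In each case, preparation silently subtracts what matters.

**Exercise**

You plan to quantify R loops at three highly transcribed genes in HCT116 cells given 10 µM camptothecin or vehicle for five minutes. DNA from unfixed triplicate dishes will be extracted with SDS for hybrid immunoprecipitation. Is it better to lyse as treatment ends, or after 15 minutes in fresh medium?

**Solution**

Extraction stands between the cell and the measurement, and anything it dislodges will seem naturally absent. The DNA, like the retina or fiber, comes through, while hybrids, like cones or peptide, go missing. SDS denatures drug-trapped topoisomerase I before it closes its cuts, and the resulting nicks probably let neighbouring hybrids unwind. Treated cells suffer most, so induction is underestimated.

Choose the delay, which needs no chemical stabiliser because the enzyme reseals the DNA itself. Aspirate the drug, rinse with warm PBS, and incubate in drug-free medium for 15 minutes at 37°C. Then add SDS/proteinase K at room temperature and scrape, timing every dish alike.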